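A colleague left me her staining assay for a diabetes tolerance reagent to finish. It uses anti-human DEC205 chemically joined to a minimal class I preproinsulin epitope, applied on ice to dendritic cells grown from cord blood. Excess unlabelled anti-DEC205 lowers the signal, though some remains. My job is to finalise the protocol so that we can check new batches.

Most people would add more Fc block or spin out aggregates. Neither helps if the epitope itself binds cells, which can happen on ice and without DEC205. That behaviour rests on one epitope in mice, so I'll test it here. Cells get 15 µM free epitope, 100 µg/ml unlabelled antibody, both or neither, 15 minutes before staining. An isotype with matching peptide loading runs alongside. If free epitope clears the leftover signal and the isotype staining, we should switch to a longer peptide or genetically fused antigen. Coupled oligonucleotides would add another route needing separate competition.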